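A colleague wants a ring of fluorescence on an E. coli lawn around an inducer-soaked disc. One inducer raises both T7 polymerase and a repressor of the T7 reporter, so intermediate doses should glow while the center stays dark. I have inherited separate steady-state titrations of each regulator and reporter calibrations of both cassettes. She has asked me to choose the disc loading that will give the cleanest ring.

Heavy loading could relight the center. Ordinary repression models miss this, but repressed T7 output retains a leak that grows with polymerase.

I need G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx, with repressor R and drive x, polymerase divided by the core's activation constant. I'll fit both titrations, leaving m free and taking this operator's δ as (plateau − background β)/x. Then I'll calculate G across doses and aim the central concentration at the trough after the peak, confirming it in liquid culture. More repressor cannot remove δx, but a weaker core lowers it.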